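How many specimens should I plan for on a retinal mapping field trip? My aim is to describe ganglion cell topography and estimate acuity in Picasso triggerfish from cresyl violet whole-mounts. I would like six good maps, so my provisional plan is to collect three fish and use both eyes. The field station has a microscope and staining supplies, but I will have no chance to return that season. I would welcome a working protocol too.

Your plan needs spare retinas, because it assumes that every mount will be countable. In this species, vitreous can be hardest to remove along the central meridian, over the visual streak. Mounts with remnants can stain too weakly to count in places, probably because the remnants shield the cells. Missed cells reduce apparent density, and the counts do not show by how much. Losing half at the peak lowers acuity by about 30%, since acuity scales with the square root of density.

Process the first fish at the station, while you can still adjust your numbers.

1. Remove the vitreous with particular care along the meridian, and record anything left behind.
2. One workable preparation is overnight fixation in 4% paraformaldehyde, followed by overnight bleaching at room temperature in 3% hydrogen peroxide in 0.1 mol/l phosphate-buffered saline. Mount ganglion side up, dry overnight in formalin vapour and stain in 0.1% cresyl violet.
3. Before counting, compare the meridian and expected peak with the periphery. This inspection matters most, as normal peripheral counts say nothing reliable about the streak.
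4. Log faint areas as missing data. Try replacing those mounts with more thoroughly cleared retinas.
5. If the stain is uneven or the streak looks broken, clear one retina especially thoroughly in a few fish and prepare each partner routinely. Stain them together and count blind on the same grid. Faint, low-count patches that match remnants and disappear after clearing point to vitreous.
6. Count acceptable mounts at about 200 sites, aiming for a coefficient of error below 0.1. Resample the peak at half the grid size and examine crowded cells carefully, since sampling or identification errors could also produce gaps. Handle displaced amacrine cells consistently.

Arrange permission for more than three fish, let the first mounts guide how many you take, and count a retina towards your six only when its streak and peak stain evenly.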